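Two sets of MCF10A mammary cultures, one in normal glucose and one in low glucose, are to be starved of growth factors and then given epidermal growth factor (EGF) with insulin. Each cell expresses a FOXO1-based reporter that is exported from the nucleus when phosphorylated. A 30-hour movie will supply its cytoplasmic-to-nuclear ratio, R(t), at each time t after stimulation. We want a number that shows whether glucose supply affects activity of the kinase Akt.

The customary number is the initial jump, R(30 minutes) − R(0), whose flaw is that it assumes the whole jump belongs to Akt.

R records the balance of nuclear export and import. Phosphorylation shifts that balance, but the image does not identify the kinase. Attribution therefore requires inhibition. With each rise measured from its prestimulation baseline, write:

rise with vehicle = rise removed by an Akt inhibitor + rise remaining.

We can read the whole response as Akt only where the last term is near zero. In starved MCF10A cells given EGF and insulin, the reporter gains that specificity only after about one hour. Any scoring window must therefore exclude at least that hour.

One drug could act off target, so titrate two, such as MK2206 and ipatasertib, in each glucose condition. Choose times a and b within the period in which each suppresses the response. For each cell, define:

score = median of R(t) for a ≤ t ≤ b.

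The median resists stray frames. Since saturation may flatten differences for roughly 4–8 hours, set a later still. With both inhibitors effective across hours 9–30, compare the cultures over those hours.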